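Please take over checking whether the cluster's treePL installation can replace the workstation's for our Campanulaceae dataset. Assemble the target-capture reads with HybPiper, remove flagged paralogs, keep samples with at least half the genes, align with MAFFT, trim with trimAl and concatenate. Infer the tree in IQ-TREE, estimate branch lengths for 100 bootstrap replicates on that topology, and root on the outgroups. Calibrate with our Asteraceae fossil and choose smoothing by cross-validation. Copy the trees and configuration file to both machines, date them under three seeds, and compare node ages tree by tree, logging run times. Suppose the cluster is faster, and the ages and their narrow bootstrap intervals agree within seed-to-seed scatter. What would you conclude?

The comparison depends on whether anything besides the installation differs between the two runs. Assembly, paralog removal, trimming and rooting could each bias the ages, but they happen once, before the files are copied. Both machines receive the same branch lengths, calibration and smoothing value, so those errors are unlikely to create or conceal a disagreement.

Randomness in treePL's optimisation is another concern, because the same seed need not follow the same path under different compilers or numerical libraries. Exact agreement would therefore be the wrong standard, and your three seeds supply a sensible one. Comparing tree by tree also prevents opposing discrepancies from disappearing into an average. Both builds could settle on a similar imperfect optimum, but that would still make one a fair substitute for the other.

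The narrow intervals say little about accuracy. A long concatenated alignment on a fixed topology gives very similar branch lengths across bootstraps, leaving out uncertainty in the fossil's placement, the rate model and gene-tree conflict. An Asteraceae calibration also relies on rates being modelled well across the branches leading to Campanulaceae. These points would matter for a claim about when the family diversified, but you are asking whether two installations agree, and the paired ages test that directly. Likewise, the speed advantage could reflect processors or available threads, but it is useful whatever its source.

Given those results, I would conclude that the cluster installation can replace the workstation's for this dataset and configuration, producing equivalent ages in less run time. I am confident that the risk of a meaningful installation difference is low, and I would go ahead as planned.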